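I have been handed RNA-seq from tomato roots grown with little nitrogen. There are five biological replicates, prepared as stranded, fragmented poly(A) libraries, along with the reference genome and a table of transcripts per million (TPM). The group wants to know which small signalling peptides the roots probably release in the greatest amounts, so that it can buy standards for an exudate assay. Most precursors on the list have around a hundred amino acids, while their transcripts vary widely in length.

What I need is the amount of RNA that encodes each peptide. The table includes everything else on the transcript too. With only about 300 coding bases, a gene could get most of its reads from a long, heavily covered 3′ untranslated region (UTR). We might then buy a standard for something the roots hardly make. Dividing by transcript length merely averages the high and low coverage together.

So my main decision is to count the coding sequence (CDS) alone. These libraries allow that, whereas 3′-tag data would not.

I'll start with spliced alignments to the genome and check each candidate's CDS by eye, because annotation pipelines often miss or misdraw small genes. A reference of bare CDSs is tempting, but they are too near the fragment length.

Next I'll total the aligned bases from start codon to stop codon and divide by CDS length to get depth. Using bases stops partly overlapping fragments from flattering the shortest genes. Overlapping mates count once, multimappers get fractional weights, and paralogues I cannot separate become one entry.

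For each replicate, I'll divide a gene's depth by the total for all coding genes and multiply by a million. The average of those five values sets its rank.

Beside that I'll list the original TPM and the ratio of 3′ UTR depth to CDS depth. Lacking an accepted threshold, I'll judge ratios against similarly long transcripts in the same library. High ratios everywhere would suggest degradation combined with poly(A) selection. A lone outlier could be real biology or an annotation or mapping mistake.

Finally, I'll open coverage plots for the front-runners and big movers, looking for reads across the mature peptide region. If UTR reads caused the move, the coding rank wins.

The evidence for this adjustment is thin and comes from animals. It also ignores translation, processing and peptide lifetime, so I'll ask for exploratory mass spectrometry of the exudate.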